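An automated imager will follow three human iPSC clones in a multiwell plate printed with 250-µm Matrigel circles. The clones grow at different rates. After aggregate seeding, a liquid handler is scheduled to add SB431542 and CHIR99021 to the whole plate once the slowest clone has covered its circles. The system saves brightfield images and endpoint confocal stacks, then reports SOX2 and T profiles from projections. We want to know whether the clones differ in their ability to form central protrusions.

The dosing trigger must change before the run. Waiting for the slowest clone leaves every clone confluent, which favors domes and could hide real differences. Projected marker profiles would miss this, since domes usually retain central SOX2 and peripheral T.

Starting the afternoon after seeding, the software will divide cell-covered area by printed area for each circle. Each well will be dosed when most circles have reached about 0.5 and still contain exposed matrix. Seeding amounts will be adjusted so that clones start at similar coverage, and filled wells will be replaced with more lightly seeded ones.

Each well will receive 10 µM SB431542 and 3 µM CHIR99021, renewed daily, and will be imaged three days after its own start. Stacks will be resliced into side views to separate localized protrusions on flat bases from colony-wide domes. We will compare protrusion frequency and height at matched coverage and report markers separately.

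Because the best coverage is uncertain and may vary by clone, each will be run near 50%, 70% and 90%, alongside confluent controls.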